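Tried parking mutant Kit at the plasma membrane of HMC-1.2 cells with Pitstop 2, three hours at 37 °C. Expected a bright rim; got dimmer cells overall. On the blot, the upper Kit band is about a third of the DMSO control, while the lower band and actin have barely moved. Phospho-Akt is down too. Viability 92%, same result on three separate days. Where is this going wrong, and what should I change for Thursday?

Your cells are most likely losing mature Kit, the upper band, which would explain both the dimming and the lower phospho-Akt. Steady immature Kit, actin and viability argue against poor loading or general toxicity.

I'd consider these causes, in order:

- Blocking clathrin is diverting Kit into raft-dependent uptake and faster degradation. Block both routes by adding 50 µM Pitstop 2 and 1 µg/ml fresh filipin together for three hours. Results vary between labs, so check that this gives both a rim and a preserved upper band in your cells. To test degradation, try 100 nM bafilomycin A1 and, separately, 10 µM MG132.
- Surface Kit is being shed. Try 20 µM TAPI-1 and blot concentrated medium with an ectodomain antibody for a roughly 100 kDa fragment.
- Pitstop 2, which has substantial off-target effects, is stalling maturation or making Kit insoluble. Recovery with hot SDS lysis points to insolubility. If nothing restores the band, suspect maturation and change inhibitor.

On Thursday, compare DMSO, Pitstop, filipin and both drugs at 0, 15, 30, 60 and 180 minutes. Run the other rescues at 180 minutes only, adding each drug 30 minutes before Pitstop and including drug-only wells. Blot with a C-terminal Kit antibody, and stain live cells on ice for flow, which detects surface gains too small to give a rim.

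If the combination fails but surface Kit rises before total Kit falls, use that window. Otherwise, titrate filipin or try 30 µM Dyngo-4a without serum. AP-2 knockdown alone can deplete Kit just as Pitstop does. Until Kit levels hold steady, you can't attribute the Akt drop to its location.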